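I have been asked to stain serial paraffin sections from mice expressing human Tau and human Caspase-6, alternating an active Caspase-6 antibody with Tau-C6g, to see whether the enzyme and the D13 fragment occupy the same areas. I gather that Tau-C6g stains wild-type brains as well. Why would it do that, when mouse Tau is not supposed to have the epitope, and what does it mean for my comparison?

Most probably the antibody sticks to something other than cleaved Tau in sections. I can't name that target, and the detection reagents remain a possible source. The wild-type staining itself is established, and that is enough to change my plan: overlap with active Caspase-6 would look persuasive even if no fragment were present.

My first rack will hold wild-type brain, transgenic brain and a positive control, as adjacent pairs with and without Tau-C6g. If the slides without it show colour, I'll repair the detection step before reading anything else. After that, I need an entirely blank wild type. Given that and a stained transgenic, I'll preadsorb one aliquot of antibody with Caspase-6-digested Tau and another with intact Tau. Only the first should lose its staining.

Could a denaturing blot rescue a failed stain? It picks up the recombinant digest, but I have no assurance that it works on brain, and some lines that stain give no matching band. With no band, I would have to write "undetermined".

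I'll save the serial sections until the control rack passes, and look for another D13 assay if it doesn't.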